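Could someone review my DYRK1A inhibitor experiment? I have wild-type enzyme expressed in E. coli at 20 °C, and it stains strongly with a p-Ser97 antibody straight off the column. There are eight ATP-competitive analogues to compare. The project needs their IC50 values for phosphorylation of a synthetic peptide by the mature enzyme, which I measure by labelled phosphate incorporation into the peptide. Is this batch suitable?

Use the wild-type batch you have. A special preparation matters when the readout is Ser97 autophosphorylation itself, because that happens once during folding. For that purpose you would express Y319E or Y319D at about 6 °C, since cold alone leaves wild type unresponsive.

You are measuring peptide phosphorylation, which mature DYRK1A performs repeatedly, so existing p-Ser97 is no obstacle. Titrate each analogue at fixed ATP and DMSO concentrations within the linear reaction period. Subtract the no-enzyme blank, normalise to vehicle and fit four-parameter logistic curves to obtain your IC50 values.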